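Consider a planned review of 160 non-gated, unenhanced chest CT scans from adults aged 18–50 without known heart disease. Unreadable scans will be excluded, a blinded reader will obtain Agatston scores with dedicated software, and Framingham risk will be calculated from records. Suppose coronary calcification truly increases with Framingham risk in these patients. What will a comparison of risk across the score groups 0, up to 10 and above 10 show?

In adults aged 18–50, most scans will have no detectable coronary calcium. The zero group will therefore be much the largest, with perhaps a few dozen patients at most shared between the two positive groups. Framingham risk will be low in absolute terms, but if calcification rises with risk, those with calcium will disproportionately be the older patients, men, smokers and people with higher blood pressure or unfavourable lipids.

One might wonder whether the reader's judgement will shift over 160 scans, so that a faint speck is counted early in the study and dismissed later. For this to create or reverse a trend, reading order would have to track Framingham risk, for example if all the high-risk patients were read last. Nothing here suggests that, and the reader is blinded. The software also applies a fixed attenuation threshold, conventionally 130 HU, and calculates the score, leaving the reader mainly to decide whether a focus lies in a coronary artery. Any drift would move a few borderline scans between neighbouring categories without regard to risk. That would blur the gradient slightly while leaving its direction intact.

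The separation should be clearest between scores of zero and scores above 10. The middle group will be small, and its tiny deposits are the hardest to classify on non-gated images, so its average will be less precise and may not differ significantly from either neighbour. Individual risks will overlap across all three groups.

The comparison should show Framingham risk rising with calcium category: lowest in patients scoring 0, intermediate in those with positive scores up to 10, and highest in those scoring above 10.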